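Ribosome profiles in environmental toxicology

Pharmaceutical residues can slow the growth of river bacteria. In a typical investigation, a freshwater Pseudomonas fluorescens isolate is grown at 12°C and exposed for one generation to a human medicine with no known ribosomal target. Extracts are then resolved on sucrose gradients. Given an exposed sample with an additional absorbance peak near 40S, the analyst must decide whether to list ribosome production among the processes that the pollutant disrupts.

A single late profile cannot settle this question. Although unfinished 50S subunits sediment near 40S, chemicals acting elsewhere can add a peak in the same place. Vancomycin can do so in E. coli after about a generation at 15°C, conceivably by causing lysis. Little evidence exists on the cause or on other species, so the analyst needs controls in the isolate itself.

The groundwork is to measure generation time and minimum inhibitory concentrations (MICs) at 12°C. Each pollutant sample is then paired with vehicle, a translation inhibitor and a wall inhibitor active against the isolate. Either antibiotic may produce extra particles. Three kinds of evidence then identify a precursor.

The first is prompt appearance. Cultures receive [14C]-uridine with the chemical, and gradients are read for isotope and A260 at approximately 1%, 15% and 100% of a generation. Peaks restricted to long exposure are treated as possible damage. Turbidity and extracellular RNA are recorded too, and comparisons move to earlier times if lysis begins or the wall control acquires a peak.

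The second is immature composition. Absolute 16S and 23S levels establish subunit identity, and 5′ primer extension supplies the immature/total ratio for each. Matching vehicle fractions are the proper reference, because normal 30S material can be far less processed than 70S. Proteins are measured by mass spectrometry relative to 15N-labeled ribosomes. Assembly factors such as RbfA strengthen the case, whereas loss of late-binding proteins also fits degradation.

The third is the capacity to mature. Following washout and addition of a 1000-fold excess of unlabeled uridine, label should leave the peak for finished particles, potentially over several hours. A vehicle chase shows how much incorporation comes from residual label.

Even a genuine precursor can accumulate indirectly. The pollutant qualifies as a direct assembly inhibitor only if doses above its MIC spare bulk translation, cell-free translation and ribosomal protein synthesis.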